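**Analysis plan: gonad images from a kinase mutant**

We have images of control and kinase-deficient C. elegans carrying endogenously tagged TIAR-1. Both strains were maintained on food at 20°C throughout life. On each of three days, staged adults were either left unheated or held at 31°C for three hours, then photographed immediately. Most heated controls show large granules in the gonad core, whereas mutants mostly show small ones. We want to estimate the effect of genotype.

Such images arise when heat drives TIAR-1 into granules in the shared germline cytoplasm. A shortage of large granules can reflect upbringing, because worms reared at 24°C rarely make them even when their oocytes respond. These strains lived at 20°C, so we will compare genotypes directly using the existing images.

A scorer blind to strain will assign each animal's core to the large, small or no-granule category, disregarding perinuclear P granules. Size boundaries will be fixed beforehand from heated and unheated control images. Oocytes will receive a separate score.

The primary outcome will be the fraction of heated animals with large core granules. We will report the mutant-minus-control difference for each day and fit a logistic regression with genotype and day as predictors, giving a 95% confidence interval for the genotype effect. As routine quality checks, roughly 85% or more of heated controls and at most about 5% of unheated controls should be positive.

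A consistent reduction will be read as impaired formation of large core granules in the mutant strain.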